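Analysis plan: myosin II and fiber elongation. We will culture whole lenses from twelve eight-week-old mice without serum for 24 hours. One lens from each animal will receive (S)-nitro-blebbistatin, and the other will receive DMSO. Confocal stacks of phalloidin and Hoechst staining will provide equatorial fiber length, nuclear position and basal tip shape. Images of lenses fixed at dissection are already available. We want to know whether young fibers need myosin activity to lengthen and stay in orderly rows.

Both arms will receive 1 ng/mL FGF2 in M199 with 0.1% BSA, glutamine and antimicrobials. The 100 ng/mL customary for explants induces differentiation and is about a hundredfold above maintenance needs. Even 5–25 ng/mL further suppresses basal protrusions and tightens packing, potentially concealing a treatment effect. Omitting FGF2 produces extra protrusions and stress fibers.

Nitro-blebbistatin will start at 40 µM, because fibers look abnormal at 50 µM. We will confirm tolerance in our medium and match DMSO at no more than 0.2%.

Before testing treatment effects, we will align vehicle and freshly fixed images at the equatorial fulcrum. Acceptable controls must show smooth hexagonal bases in the youngest fibers and lamellipodia farther posteriorly. The dose guidance is mostly qualitative, and even 1 ng/mL may reduce lamellipodia, so a mismatch will prompt a comparison of 0, 0.5, 1 and 5 ng/mL. We will repeat the cultures at the closest match.

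We will then calculate treated-minus-vehicle differences for each mouse. Shorter fibers with apically displaced nuclei will indicate effective inhibition.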